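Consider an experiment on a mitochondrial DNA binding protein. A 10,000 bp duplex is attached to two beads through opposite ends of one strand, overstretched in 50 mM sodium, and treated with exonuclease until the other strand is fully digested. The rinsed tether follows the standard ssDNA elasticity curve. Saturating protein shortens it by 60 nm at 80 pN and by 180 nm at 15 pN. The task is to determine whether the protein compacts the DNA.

The interpretation depends on how many strands are available to bear tension. When a force-melted duplex retains its slack complement, a protein can couple the two strands and halve the load on each. At 80 pN this alone removes about 0.05 nm per nucleotide. Here the complement has been digested, so there is no second strand to recruit, and the shortening can be read directly as a change in the protein-bound strand.

Divide each length change by the number of nucleotides. The compaction is 60/10,000 = 0.006 nm/nt at 80 pN and 180/10,000 = 0.018 nm/nt at 15 pN. Because binding is saturated, neither value needs an occupancy correction. The larger effect at lower force is expected, since tension opposes bending and wrapping.

To distinguish a reduced contour length L from an altered persistence length p, equilibrate the complex at high force and record a rapid release. Fit it to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S), where S is the stretch modulus and kT = 4.11 pN·nm. Keep the fit above about 10 pN to limit the influence of secondary structure.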